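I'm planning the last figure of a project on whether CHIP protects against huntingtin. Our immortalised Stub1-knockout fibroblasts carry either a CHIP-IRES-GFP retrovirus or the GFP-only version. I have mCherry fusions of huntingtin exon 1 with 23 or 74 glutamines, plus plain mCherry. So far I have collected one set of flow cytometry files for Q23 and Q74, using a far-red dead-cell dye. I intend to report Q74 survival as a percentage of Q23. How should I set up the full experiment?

The most important addition is a set of wells given transfection reagent without DNA, for every line. Cells with weakened quality control may die from overexpressing Q23 or even mCherry. If Q23 and Q74 kill your knockout equally, your percentage will read 100%, exactly as it would in a rescued line that tolerates both.

1. Plate four conditions per line: reagent only, mCherry, Q23 and Q74. Add wild-type and untransduced knockout cells if you can. A knockout that tolerates a tag may stop doing so once it carries a GFP vector, so the parental cells cannot validate controls for your derivatives.

2. Measure the viable fraction, V, at times that include 48 hours. Gate transfected samples on mCherry. Omit that gate for reagent-only samples, then check that your conclusions survive using identical gates throughout.

3. Look at the raw reagent-only values, in case the reagent itself harms one line more.

4. Calculate V(construct) / V(reagent only) within each line for all three constructs, including both controls.

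5. Let those values decide the denominator. If mCherry is near one everywhere, you can normalise to it, which better matches the transfected populations. Otherwise, keep reagent-only wells as the reference and plot mCherry and Q23 beside Q74.

6. Locate any loss using V(Q74) / V(reagent) = [V(Q74) / V(mCherry)] × [V(mCherry) / V(reagent)]. The lines can match on the first factor while differing greatly on the second, so examine both before deciding that CHIP does nothing.

The reagent-normalised value is the total cost of introducing and expressing a construct. If CHIP removes the toxicity of the controls, that suggests protection against general expression stress. A claim about the expansion still needs Q74 to do worse than Q23.

Evidence for such control toxicity is narrow, and it does not distinguish GFP burden from other effects of transduction. Steps 1 and 4 will show whether it occurs in your cells and how large it is.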